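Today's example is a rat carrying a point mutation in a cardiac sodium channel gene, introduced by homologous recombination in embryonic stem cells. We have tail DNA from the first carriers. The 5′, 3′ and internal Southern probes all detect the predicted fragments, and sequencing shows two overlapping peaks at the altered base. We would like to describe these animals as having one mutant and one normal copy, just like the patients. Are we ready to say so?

We have to count first. Targeting can create a tandem duplication that extends past your restriction sites, leaving a normal copy beside the mutant one. Its bands and sequence match those of the untargeted chromosome, so you see nothing unusual. Run digital PCR for a sequence close to the mutation and shared by both versions, along with an unlinked reference. Divide the carrier's target-to-reference ratio by a wild-type rat's, then double it. Two supports replacement, while three reveals an extra copy. Until then, say only that the mutation is present and the fragments fit correct targeting.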